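Can a stronger treatment imitate one that never worked?

Germinated bottle gourd seeds can be soaked in bacteria that deliver a gene-silencing vector. A fairly dilute suspension silences most seedlings, whereas the density customary for leaves silences few. The crowd of bacteria may stress the plants or rouse their defences.

Yeast can be engineered to destroy a tagged protein when given auxin. Making a great deal of the auxin receptor sometimes leaves more protein behind, possibly because separate receptor molecules occupy the target and the disposal machinery instead of linking them.

Each response has a peak, so a poor result can mean that the experimenter has passed it.

**Exercise**

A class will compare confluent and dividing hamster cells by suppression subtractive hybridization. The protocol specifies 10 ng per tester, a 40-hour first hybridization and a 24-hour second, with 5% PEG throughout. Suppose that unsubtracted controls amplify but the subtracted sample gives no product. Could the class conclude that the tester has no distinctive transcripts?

**Solution**

The 40 hours are the counterpart of the dense suspension and the surplus receptor, although the mechanism here is different and is known. Single strands dwindle until annealing almost stops. Pooling in the same buffer then makes too few two-adapter hybrids to detect, even from real differences. The blank would not show that the cultures are alike.

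The seeds and yeast call for a lower dose, and returning to eight hours should likewise restore product, with weaker enrichment. However, the long first step becomes an advantage if the second is driven harder. Repeat it, pool without denaturing, and raise PEG to 15% for the final 24 hours. Include a tester-only spike, and confirm its enrichment before interpreting any absence.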